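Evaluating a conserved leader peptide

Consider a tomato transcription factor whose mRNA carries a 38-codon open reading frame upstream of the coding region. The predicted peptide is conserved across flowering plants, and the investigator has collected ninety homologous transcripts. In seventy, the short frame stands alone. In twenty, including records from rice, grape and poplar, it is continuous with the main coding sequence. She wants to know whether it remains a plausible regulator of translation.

The customary rule rejects any uORF found fused in distant species, but this discards real regulators, whose genes can also make fused splice variants. A true regulator may appear fused in roughly one transcript in four, throughout the flowering plants.

Judge the proportion instead. Divide fused transcripts by all those scored, requiring at least ten, and set aside values of 0.3 or more, a boundary that spares the known plant regulatory families. Here, 20/90 is 0.22. Protein fragments can score similarly, so the tomato candidate remains undecided and deserves a reporter experiment.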